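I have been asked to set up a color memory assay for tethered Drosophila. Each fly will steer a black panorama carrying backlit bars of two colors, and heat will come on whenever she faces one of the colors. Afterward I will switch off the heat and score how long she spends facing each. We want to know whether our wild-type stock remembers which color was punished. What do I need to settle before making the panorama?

The height of the bars comes first. My instinct is to center them level with the fly, but on black, color memory there or lower can be almost nil. Where the image lands on the eye matters, perhaps because some regions command more attention during learning. My routine controls would give no warning: untrained flies discriminate patterns about equally well at different heights, and flies trained on low color bars dodge the heat, then show no memory.

I will make the bars 40° wide and 20° high, centered about 20° above the eye's equator. A head tipped up by 20° undermines that placement, so I will set each head to 0° under a scaled eyepiece, holding the clamp as it will sit in the rig.

That height comes from young females of one strain, so our stock needs a check. I will interleave groups with identical bars at 0° and +20° and compare their heat-off preferences. Should both fail, I will try −20° to +30° in 10° steps, with separate flies at each. The assay will use whichever height works and then holds up in fresh flies.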